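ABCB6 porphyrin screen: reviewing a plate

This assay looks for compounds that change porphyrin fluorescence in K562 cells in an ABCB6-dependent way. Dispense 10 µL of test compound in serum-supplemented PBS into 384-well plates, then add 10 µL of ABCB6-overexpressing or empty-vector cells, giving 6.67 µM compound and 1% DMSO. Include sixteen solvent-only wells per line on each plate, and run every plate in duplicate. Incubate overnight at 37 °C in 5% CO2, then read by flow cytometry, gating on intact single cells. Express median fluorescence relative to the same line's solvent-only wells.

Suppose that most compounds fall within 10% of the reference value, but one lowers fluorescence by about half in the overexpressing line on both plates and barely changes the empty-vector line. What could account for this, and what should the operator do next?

Overnight exposure to 1% DMSO could stress K562 cells or shift their haem metabolism. However, every well contains the same concentration, and each line is normalized to its own solvent wells. To explain this result, the solvent would have to halve the signal with just one compound in just one line. With most compounds within 10% of the reference, solvent damage is not a credible explanation.

Toxicity or a dispensing fault also deserves consideration. Gating on intact single cells removes most effects of cell loss, and agreement between plates makes a random fault unlikely. Event counts and scatter profiles already collected will show whether the median comes from a small or abnormal surviving population.

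The more substantial question is how much porphyrin signal the empty-vector line has to lose. If its fluorescence is mostly cellular background, a general inhibitor of porphyrin synthesis could halve the signal in overexpressing cells while barely moving the control. If the control has appreciable porphyrin fluorescence, its lack of response argues against both general inhibition and quenching. This affects the mechanism assigned to the hit, but the compound merits follow-up either way.

The result is best read as a valid primary hit that reduces ABCB6-associated porphyrin accumulation, possibly by inhibiting the transporter, lowering its abundance or limiting porphyrin supply. The operator should inspect the raw intensities and counts, then retest fresh compound over a concentration range in both lines with a viability dye. Empty-vector cells given 5-aminolevulinic acid to raise their fluorescence to a comparable level would provide a useful counterscreen for downstream synthesis inhibitors and quenchers. If selectivity holds, measurements of extracted porphyrins, ABCB6 protein and transport activity can establish how the compound acts.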